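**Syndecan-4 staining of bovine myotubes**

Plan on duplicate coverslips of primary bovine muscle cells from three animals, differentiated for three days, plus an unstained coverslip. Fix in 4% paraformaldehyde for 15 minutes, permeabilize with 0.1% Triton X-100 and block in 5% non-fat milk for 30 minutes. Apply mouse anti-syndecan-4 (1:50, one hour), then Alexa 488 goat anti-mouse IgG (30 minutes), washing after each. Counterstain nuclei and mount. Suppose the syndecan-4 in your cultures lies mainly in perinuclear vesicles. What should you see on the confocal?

Let's ride along with a syndecan-4 molecule in a vesicle beside a myotube nucleus. Until fixation, our cell sits in its differentiation medium, with no trypsin, long wait or live antibody incubation to provoke shedding or redistribution. Paraformaldehyde stops trafficking within roughly the first few minutes, and by fifteen our molecule is crosslinked to its neighbours. The antibodies arrive too late to cluster it or drive it inside, so its position should reflect where it was in life.

Next comes Triton. Could we be washed away with the vesicle's lipids? Losing the pattern would require most of the protein to be extracted, and 0.1% Triton after this fixation generally leaves crosslinked transmembrane proteins in place. It also opens the vesicle membrane, so the antibody can reach its epitope on either side. After blocking, an hour with primary and half an hour with secondary are enough for a layer this thin.

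Now we look at our neighbours. Lysosomes near the nucleus can autofluoresce green and mimic vesicular staining. They would have to rival Alexa 488 in brightness, which is unlikely in such young cultures, and the unstained coverslip will show their contribution at the same settings. That coverslip doesn't test stray antibody binding, which a primary-omitted or isotype control would address. Still, bovine cells contain no mouse IgG, and after blocking and washing we have no particular reason to expect background strong enough to obscure the pattern.

We should see green puncta concentrated around the counterstained nuclei of the multinucleated myotubes, with weaker signal in the remaining cytoplasm and little outlining of the plasma membrane. Closely packed vesicles may merge into bright patches or partial rings. In single optical sections, the nuclear interiors should be largely free of green, and the unstained coverslip should be nearly dark.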